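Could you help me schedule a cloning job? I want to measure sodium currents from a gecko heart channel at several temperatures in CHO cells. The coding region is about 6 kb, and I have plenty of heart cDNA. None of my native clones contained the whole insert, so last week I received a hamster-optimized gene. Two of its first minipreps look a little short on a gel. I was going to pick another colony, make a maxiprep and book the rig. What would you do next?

Hold the booking, because your gene may still be rearranging in E. coli. Optimization for hamster expression does not ensure stability in bacteria.

This week, screen extra colonies at 30 °C in a strain made for unstable DNA. That is cheap but may fail, so sequence your cDNA PCR products directly and start a redesign now.

The important step is to make the DNA as different from the gecko original as you can without altering the protein. Give each residue its most dissimilar synonymous codon, and settle ties by avoiding the hamster version. Clear out new repeats, promoter-like motifs, extreme GC stretches and clusters of rare codons. Divide matching bases by coding length, keep the lowest-scoring practical design, and check its translation.

If independent clones keep coming back altered, order that design and tell the supplier not to optimize it.

This has worked for poison frog muscle channels, but your gene needs its own check. Confirm stability on regrowth, and digest and fully sequence every transfection batch. Then record against mock-transfected cells, allowing for modest currents.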